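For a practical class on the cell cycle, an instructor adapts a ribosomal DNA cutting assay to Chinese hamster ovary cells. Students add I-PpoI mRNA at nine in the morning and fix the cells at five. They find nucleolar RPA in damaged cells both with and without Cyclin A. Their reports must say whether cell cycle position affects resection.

**What would a quick verdict of "no effect" overlook?**
S/G2 cells may have resected first. Eight hours allows G1 to catch up, possibly because cutting continues.

**What should the class do?**
Fix at 0, 1, 2, 4 and 6 hours. Compare RPA-positive fractions of damaged cells as soon as both groups are comparably cut and S/G2 RPA exceeds background. Human cells suggest 1–2 hours, but hamster timing needs checking.

**What would an early gap that later closes mean?**
Prompt resection depends on stage, while G1 resection emerges after prolonged exposure.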